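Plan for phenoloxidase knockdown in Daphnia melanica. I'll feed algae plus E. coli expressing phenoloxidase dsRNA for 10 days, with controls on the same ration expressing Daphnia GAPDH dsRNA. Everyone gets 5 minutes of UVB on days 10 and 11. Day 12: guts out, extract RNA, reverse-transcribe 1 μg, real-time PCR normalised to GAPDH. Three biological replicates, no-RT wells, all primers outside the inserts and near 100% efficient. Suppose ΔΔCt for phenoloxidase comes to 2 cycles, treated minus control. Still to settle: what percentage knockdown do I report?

At near 100% efficiency, a ΔΔCt of 2 means a fourfold lower normalised signal, which would ordinarily be reported as 75% knockdown. That requires GAPDH expression to be the same in both groups.

UVB might shift GAPDH, but everyone gets the same exposure, so that should largely cancel. The control dsRNA will not cancel, because it targets my reference gene in one group only. If feeding RNAi works, GAPDH falls in the controls, their phenoloxidase looks artificially high, and the apparent knockdown is inflated. Primers outside the inserts prevent amplification of the ingested dsRNA, but still register the loss of endogenous GAPDH message.

The error could be as large as the whole effect. The true fraction of phenoloxidase remaining is 0.25 divided by the fraction of GAPDH remaining in controls. If GAPDH is untouched, knockdown is 75%. If it is halved, knockdown is 50%. If it falls to a quarter, there is no knockdown at all. Raw GAPDH Cts from the equal RNA inputs would give a rough indication, although depleting a glycolytic enzyme could also stress the controls and alter phenoloxidase itself.

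I'll switch the control to an irrelevant dsRNA such as GFP and normalise to two untargeted reference genes checked for stability. As designed, the experiment supports no knockdown percentage, and 75% would probably be an overestimate.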